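When does an unchanged result show that something is dispensable? Antibodies can remove nearly all of a mouse's circulating neutrophils while barely slowing the breakdown of an oxidation-sensitive implant. Yet disabling oxidant production in these and related immune cells almost stops it. Possibly the few remaining neutrophils are enough.

Similarly, the mouse line TgHoxa3-Cre is used to delete genes in hindbrain segments five and six, but misses the back of six. Neurons born there keep the gene, so mutants look misleadingly mild. In both cases, cells presumed affected remain available to work.

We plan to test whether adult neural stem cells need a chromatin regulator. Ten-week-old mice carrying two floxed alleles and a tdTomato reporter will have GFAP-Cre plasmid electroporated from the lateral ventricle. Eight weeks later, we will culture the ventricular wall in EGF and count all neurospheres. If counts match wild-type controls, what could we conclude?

This design treats some cells but measures the output of all. Any that escape will perform normally and conceal a requirement for the gene.

Here the sphere-forming cells correspond to the spared neutrophils and, more closely, to the missed hindbrain territory, since essentially a whole population escapes. Counts could be normal even if the regulator were indispensable.

We could therefore conclude little. Adult ventricular electroporation mainly labels the ependymal lining, probably because the route determines which cells receive DNA. Neither a GFAP promoter nor an eight-week wait brings in the sphere-forming lineage. Test the gene as follows.

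1. Delete it with tamoxifen in GFAP-CreERT2 reporter mice, accepting that deeper astrocytes also recombine.
2. Pilot about three mice with normal alleles to establish the labelled fraction of spheres.
3. Fix a size threshold beforehand, scoring clusters of 5–10 cells separately.
4. Confirm deletion in labelled cells, then compare labelled sphere numbers and passaging between genotypes.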